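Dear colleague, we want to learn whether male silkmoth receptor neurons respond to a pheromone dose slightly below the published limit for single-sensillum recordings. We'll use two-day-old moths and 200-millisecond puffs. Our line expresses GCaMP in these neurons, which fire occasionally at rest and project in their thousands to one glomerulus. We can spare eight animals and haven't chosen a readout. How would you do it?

The limit you quote belongs to detectors examined one at a time, whereas your system gathers a great many into one spot. A rare extra event is hard to distinguish from background in any single detector. In a total, the extra events accumulate in proportion to the number of detectors, while independent noise grows only as its square root.

A dozen sensillum recordings could thus look blank while the glomerulus receives many additional spikes, and you would underestimate the antenna's reach.

I would try calcium imaging of the terminals, since failure with electrodes needn't mean failure there. In Drosophila it can detect the weaker stimulus despite optical noise, probably by combining axons. That rests on one odor and receptor, so treat it as a possibility to test in moths. Draw one region around the labeled terminals, and average ΔF/F over well-spaced puffs within each animal. Include solvent, your target dose and two higher doses, and accept a response only if it beats solvent and increases along the series. Before attributing any difference between treated and untreated moths to receptor sensitivity, obtain spike dose-response curves for both, because terminals can regulate calcium separately from firing.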